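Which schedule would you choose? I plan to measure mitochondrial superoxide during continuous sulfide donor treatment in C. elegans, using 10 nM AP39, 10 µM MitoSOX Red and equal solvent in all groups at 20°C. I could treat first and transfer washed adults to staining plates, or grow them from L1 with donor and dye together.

Most people would worry about solvent effects, but yours is matched across groups.

Your second schedule lets the treatment meet the probe, which misleads if the treatment can suppress the probe's response. Certain DNA-packaging polymers do this, dimming a dye directly and so exaggerating their own performance. Among sulfide donors, 100 µM sodium GYY4137 can quench MitoSOX and feign a drop in superoxide, so it calls for worm-free testing and separate staining.

You, however, have AP39 at 10 nM, within the 100 pM to 100 nM range where it shows no quenching. Withdrawing it would only give its effects time to fade. Grow the worms from L1 with both reagents, clear gut dye as usual, and image at fixed settings.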